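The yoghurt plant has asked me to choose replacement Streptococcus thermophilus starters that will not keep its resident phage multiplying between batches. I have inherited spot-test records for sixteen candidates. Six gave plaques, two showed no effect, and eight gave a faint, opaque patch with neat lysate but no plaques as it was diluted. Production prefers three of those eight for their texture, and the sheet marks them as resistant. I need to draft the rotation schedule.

I cannot schedule those eight as non-hosts yet. Their patches may be non-productive, but a strain can also release progeny without forming plaques, which could keep the phage circulating in the vats.

I will infect growing broth cultures at about 0.1 phage per cell and compare cell-free titres at zero and 24 hours on the propagation strain, with phage-only, starter-only and known-host controls. A rise beyond titration error and phage-only drift, reproduced in two independent duplicated runs, excludes that starter. The others remain candidates, with no amplification detected under these conditions.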